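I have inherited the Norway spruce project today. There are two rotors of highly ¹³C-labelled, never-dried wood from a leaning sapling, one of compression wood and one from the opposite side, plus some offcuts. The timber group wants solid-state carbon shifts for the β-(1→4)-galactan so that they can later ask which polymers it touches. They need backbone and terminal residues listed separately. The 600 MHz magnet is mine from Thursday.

A rushed shift table would have gaps, and might list cellulose peaks as galactan. That is what I risk by assuming primary-wall mobility and running fast-recycled direct-polarisation INADEQUATE. Compression-wood galactan can be relatively immobile and disordered without ever having dried, leaving broad lines under cellulose. Neither a cross-polarisation (CP) INADEQUATE nor extra water is likely to rescue it.

The evidence for this comes from young pine, so I should check my spruce first. I will compare a 1D CP spectrum with direct-polarisation spectra at 2 s and 20 s delays. Sharp galactan lines favoured at 2 s would justify INADEQUATE after all. If the carbohydrates stay broad, I need CP proton-driven spin diffusion, which lets me read a whole residue from its distinctive C4.

I will run both rotors identically at room temperature, with 12 kHz spinning, 1 ms ramped contact, a 2 s recycle delay and about 7 ms of indirect acquisition. Mixing must be short, at 30 ms, because 400 ms would bring in neighbouring polymers. Both datasets get 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one.

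The crucial step is removing the overlap, using the galactan-poor opposite wood. I will take slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose, then calculate at each position:

Difference = compression slice − k × opposite slice.

My first k will match cellulose C4 at 89 ppm. Then I will vary it and discard peaks that move. Each difference should contain a full galactose pattern, with backbone C1 near 105 ppm, C2, C3 and C5 within 72–76 ppm, and C6 near 62 ppm. Broad lines are acceptable.

The offcuts can go for sugar analysis to confirm enrichment. I will report no amounts from the subtraction, since opposite wood has some galactan and differs in other polymers.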